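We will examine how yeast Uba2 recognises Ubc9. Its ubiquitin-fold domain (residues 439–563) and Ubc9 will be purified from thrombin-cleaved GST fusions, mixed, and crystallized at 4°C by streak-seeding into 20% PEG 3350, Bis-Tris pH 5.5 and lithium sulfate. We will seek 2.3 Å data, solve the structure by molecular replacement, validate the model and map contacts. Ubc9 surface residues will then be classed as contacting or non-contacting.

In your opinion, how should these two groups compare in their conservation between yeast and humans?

Let's sketch Ubc9 and mark where an E1 ubiquitin-fold domain docks, on the N-terminal helix and neighbouring β1–β2 loop. Both yeast and humans need this interaction to load Ubc9 with SUMO, so substitutions here should cost more than at an average exposed position.

We should ask whether our comparison group is also constrained. The non-contacting surface includes the catalytic region and sites for substrates, SUMO and E3s. Those will narrow the gap, but to erase it they would have to outweigh the variable positions spread over the remaining surface. The Uba2-binding region also overlaps other partners' sites, adding to its own constraint.

Could the partners have changed together, preserving binding with different residues? Some of that is plausible, but Ubc9 is a little over half identical between these species and must satisfy several partners. We would expect more of the drift on the Uba2 side, which we aren't scoring.

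So we should find contacting residues more conserved, as a group, than non-contacting surface residues, particularly the basic and hydrophobic positions around the first helix. The groups will overlap, with some substitutions at the interface rim and strongly conserved patches elsewhere, especially around the catalytic cysteine.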